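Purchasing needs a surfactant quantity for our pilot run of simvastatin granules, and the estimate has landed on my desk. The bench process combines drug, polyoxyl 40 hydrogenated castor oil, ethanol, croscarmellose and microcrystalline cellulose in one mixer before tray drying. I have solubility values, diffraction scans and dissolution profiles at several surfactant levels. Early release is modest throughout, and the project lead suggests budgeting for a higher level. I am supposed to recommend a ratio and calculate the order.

I cannot choose a ratio until I know whether the process is limiting release. Every batch was dried with cellulose, so these profiles cannot show its effect. It can accelerate release, but it can also hold back a highly soluble, barely crystalline dispersion. In that case I could buy much more surfactant and gain nothing.

I will therefore knead the drug and surfactant solution into about 2.5 parts croscarmellose per part of drug, leaving the cellulose out. After a day at 40 °C, I will collect the 0.3–0.85 mm granules and blend in the cellulose dry.

That sequence has backing only for ezetimibe, and the picture across laboratories is inconsistent. I need its early dissolution alongside two references: a dry blend, and our one-mixer product at the same composition and sieve fraction.

Using whichever route proves fastest, I will try 0.25, 0.5 and 0.75 parts surfactant and take the lowest that meets our release target. That ratio multiplied by the pilot drug mass, plus a handling allowance, gives purchasing its number.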